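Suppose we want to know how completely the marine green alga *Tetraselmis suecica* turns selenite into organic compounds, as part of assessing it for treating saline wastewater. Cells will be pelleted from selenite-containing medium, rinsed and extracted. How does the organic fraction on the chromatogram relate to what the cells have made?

An extract receives everything soluble in the pellet. Let O be organic selenium, I internal selenite, and E selenite on surfaces or in trapped medium. Ignoring other species, the measured fraction is

f = O / (O + I + E).

The chromatogram merges I and E. Any wash that reduces their sum while preserving O raises f without further conversion. Phosphate does this more than plain saline in stationary *Effrenium voratum* and non-calcifying *Gephyrocapsa huxleyi* at 100 µg Se/L. It plausibly reduces E, but a loss from I is not excluded.

For *Tetraselmis*, we must therefore vary phosphate alone. Give triplicate pellets from one culture three centrifugal washes in ice-cold 0.6 M NaCl and 2.38 mM NaHCO₃, pH 7.5, with or without 25 mM sodium phosphate. Equalize osmolality, timing and extraction, run a cell-free medium blank, and normalize to recovered cells.

Falling O suggests leakage, and unchanged selenite shows no benefit, so either calls for plain washes. If only selenite falls, measure O after phosphate washing and state f for both treatments.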